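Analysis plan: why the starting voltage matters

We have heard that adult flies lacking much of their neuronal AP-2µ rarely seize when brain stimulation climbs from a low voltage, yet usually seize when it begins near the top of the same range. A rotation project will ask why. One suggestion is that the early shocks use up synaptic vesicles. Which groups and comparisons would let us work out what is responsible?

Run both ladders side by side, and if the high start produces more seizures, add a group that waits before starting high. The schedule is the likely cause of the gap, and the concurrent comparison will settle that. It cannot identify the responsible part, because a low start adds three weak trains, about 15 minutes mounted and extra monitoring pulses all at once. Vesicle depletion is one possible explanation, and rundown of the preparation is another.

1. We will randomly assign fresh knockdown flies and matched controls to the two ladders within each session. Each genotype needs both, since the GFP control has a smaller gap and cannot represent the knockdown.
2. The low-start group will receive 5, 10, 15, 20, 25 and 30 V. The high-start group will receive 20, 25 and 30 V. Trains will be five minutes apart, with giant fiber monitoring at 10 V every 2 s.
3. The primary outcome will be the fraction seizing by 30 V. We will estimate the high-start fraction minus the low-start fraction for each genotype, with a confidence interval. Fixed thresholds predict no difference.
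4. First-seizure voltage will be summarized separately for low-start responders. Non-responders will receive no threshold, as placing them above 30 V would probably inflate the estimate.
5. If the high start gives more seizures, we will run a third randomized group alongside the other two. These flies will stay mounted for 15 minutes with monitoring on, then receive 20, 25 and 30 V.
6. If the waiting group seizes readily, we will conclude that the weak trains are implicated, which would not by itself demonstrate vesicle depletion. If it seldom seizes, we will conclude that time mounted or monitoring is enough to suppress seizures.
7. We will report a confirmed gap as schedule dependence, and direct follow-up work at the weak trains in the first case or at mounting time and monitoring in the second.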